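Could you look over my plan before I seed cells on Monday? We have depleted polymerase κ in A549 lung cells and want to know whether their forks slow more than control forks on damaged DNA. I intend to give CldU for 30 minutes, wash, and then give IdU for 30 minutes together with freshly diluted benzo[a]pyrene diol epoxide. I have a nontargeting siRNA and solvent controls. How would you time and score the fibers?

Keep your consecutive pulses. The schedule needs changing when a drug requires cellular activation, as illudin S does. Its effect builds after removal, so you would label with CldU beforehand and hold back IdU until about three hours after washout, giving up joined tracks.

Your diol epoxide is already the reactive metabolite and attacks DNA directly, so there is no activation lag to accommodate. Add it with IdU as planned, measure contiguous two-color tracks, and calculate IdU/CldU per fiber. Then ask whether the drop from solvent to treatment is larger after polymerase κ depletion.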